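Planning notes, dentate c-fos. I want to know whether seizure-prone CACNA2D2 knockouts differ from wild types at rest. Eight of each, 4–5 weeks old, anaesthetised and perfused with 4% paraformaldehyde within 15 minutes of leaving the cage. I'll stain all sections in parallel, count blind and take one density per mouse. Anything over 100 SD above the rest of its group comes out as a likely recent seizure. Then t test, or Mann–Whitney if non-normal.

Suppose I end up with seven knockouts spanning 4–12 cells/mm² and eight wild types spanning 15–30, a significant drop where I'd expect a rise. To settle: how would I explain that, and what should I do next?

The c-fos protein peaks roughly one to two hours after strong firing and fades over several hours. Perfusion within 15 minutes therefore captures recent home-cage activity, with little contribution from handling. A seizure-prone dentate can be quiet between seizures, and repeated seizures can dampen c-fos induction.

Could dropping one knockout have created the decrease? With a group SD of roughly 3, that mouse must have exceeded about 300 cells/mm², which fits a recent seizure. Including it would lift the knockout mean above the wild-type mean, but that average would describe none of the mice. The other seven still fall below every wild type, and Mann–Whitney on all sixteen gives p of about 0.01. The drop stands, and I'll report the excluded value alongside it.

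My reading is that knockouts have fewer c-fos-positive granule cells at rest, probably interrupted by occasional massive activation. The low baseline could reflect compensatory inhibition, repression of c-fos by ΔFosB accumulated after seizures, or weaker input, since these mice are ataxic and may explore less. The counts alone can't separate these.

Next I'll stain spare sections for ΔFosB and record home-cage video with EEG before perfusing a new cohort. High ΔFosB, with the lowest resting counts in mice that seize most, would favour seizure-driven suppression. Low counts in seizure-free mice would point to reduced drive. A group perfused an hour after handling will test whether the quiet dentate over-responds when challenged.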